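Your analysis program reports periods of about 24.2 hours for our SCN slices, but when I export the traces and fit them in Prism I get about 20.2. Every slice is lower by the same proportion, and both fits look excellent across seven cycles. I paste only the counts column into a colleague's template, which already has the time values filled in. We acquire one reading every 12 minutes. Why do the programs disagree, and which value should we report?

The template almost certainly assumes one reading every 10 minutes. That would compress your time axis to 10/12 of its true length, and 24.2 hours multiplied by 10/12 is 20.2. Rescaling time leaves the shape of the trace intact, which is why both fits look excellent. The value to report is 24.2 hours.

To confirm, look at the template's time column. Steps of 0.167 hours mean 10 minute sampling, whereas yours should be 0.2 hours. If the template does show 0.2, check that the export hasn't binned or dropped readings (there should be 120 rows per day) and that the raw timestamps really are 12 minutes apart.

Replace the template's times with the exported ones, converted to elapsed hours, and refit with a starting period of 24 hours, clearing any inherited constraints or range limits. The programs should then agree closely, with small differences from detrending and the fitting window. In future, paste time and counts together, which also preserves any gaps in the recording.

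Phases and damping rates from the template will need recalculating too, as will any earlier runs you analyzed with it. If it detrends with a running average defined by number of points, change that from 144 to 120 so that it spans 24 hours.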